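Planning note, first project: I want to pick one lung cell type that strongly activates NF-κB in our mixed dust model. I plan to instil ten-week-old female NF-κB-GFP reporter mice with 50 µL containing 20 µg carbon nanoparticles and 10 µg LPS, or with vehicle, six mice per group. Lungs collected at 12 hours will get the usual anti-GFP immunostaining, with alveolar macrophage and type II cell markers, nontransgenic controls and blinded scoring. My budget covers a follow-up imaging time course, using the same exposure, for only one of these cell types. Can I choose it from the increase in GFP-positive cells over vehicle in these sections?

I need one cell type that responds strongly to this mixture, so I should check what could make a weak responder look strong. Instilling 50 µL of liquid can itself irritate the lung, but my vehicle group shares that insult. Carbon can adsorb LPS and redirect some of it towards phagocytes. That would matter if I were attributing the response to either ingredient, but it is part of my model and will recur in the follow-up.

Carbon also absorbs light, and macrophages will take up much more of it than type II cells. Heavily loaded macrophages could therefore lose enough signal to be scored negative, which vehicle sections would not reveal. Could that spoil my choice? If macrophages show the larger increase despite the dimming, they are a good pick. If type II cells show a large increase and come out ahead, I may have underrated macrophages, but I still have a strong responder that is visible under the exposure I will be imaging. Dimming would mainly undermine a claim that macrophages respond less, which I don't need to make.

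False positives would be more damaging. Inflammation can increase autofluorescence, and antibodies can stick to carbon or Fc receptors. None of this requires GFP, so my nontransgenic controls will expose it, provided they include dust-treated lungs. LPS will also recruit neutrophils and monocytes, but scoring the GFP-positive fraction within each marker-defined population keeps that influx from simply inflating my counts.

Finally, fixation can weaken native GFP fluorescence, which the antibody staining gets around. GFP also outlasts the NF-κB activity that produced it, so the 12-hour signal reflects accumulated activation. That suits a screen, and the time course will address when the response begins.

I see little risk of spending the budget on a poor responder. I'll go ahead, making sure the planned nontransgenic controls receive the mixture, and choose the cell type with a large, consistent increase over vehicle across mice.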